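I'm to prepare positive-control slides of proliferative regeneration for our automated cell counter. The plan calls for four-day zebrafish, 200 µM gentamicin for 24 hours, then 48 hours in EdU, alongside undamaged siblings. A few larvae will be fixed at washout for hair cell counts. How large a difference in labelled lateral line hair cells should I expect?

Incomplete killing is the obvious worry, but the washout counts will reveal that. What bothers me is the head start that the biology gets on my measurement. Given time, groups that once differed sharply can converge. Certain yeast mutants regain chromosome pairing during a long arrest, probably through continued DNA breakage, and end up looking much less defective.

My groups could similarly have converged in their rate of DNA synthesis. Proliferation peaks around 12 to 21 hours after acute injury, before my EdU would arrive. I might see no difference, and blame the counter.

The evidence is slim, but labelling from washout can miss this increase outright, probably because the precursors are done replicating. I'll put 500 µM EdU into the gentamicin bath, give siblings EdU alone, and chase both for 48 hours in plain medium. Then I'll check by eye for extra labelled hair cells before handing over the slides.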